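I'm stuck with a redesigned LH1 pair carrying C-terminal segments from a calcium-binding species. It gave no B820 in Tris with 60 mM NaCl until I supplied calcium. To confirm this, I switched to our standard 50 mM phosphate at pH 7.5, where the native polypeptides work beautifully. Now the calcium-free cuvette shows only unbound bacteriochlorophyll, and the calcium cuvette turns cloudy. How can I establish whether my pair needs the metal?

The cloudiness is probably calcium phosphate, but the larger problem is that your switch raised the ionic strength from about 0.075 M to 0.12 M. Both exceed the roughly 0.06 M at which a fragile pair may stop assembling unaided. Native polypeptides withstand these conditions and so offer false reassurance.

Aim for about 0.02 M instead. Make 200 mL of buffer from 870 mg Tris base and 442 mg Tris hydrochloride, with no salt or pH adjustment. Tally every ion, including any chelator, using I = ½Σcz², where c is molarity and z is charge.

With pigment and both partners present, lower octyl glucoside stepwise from 0.9% to around 0.64%, following B820. Leave one aliquot alone, give another 5 mM CaCl₂, and give a third 15 mM NaCl, which adds equal ionic strength. Cool them to 4 °C and measure LH1 against unbound pigment.

Calcium-free LH1 would show that the metal is dispensable, and you can then quantify any boost. Another blank establishes only that you detected none there. My numbers are provisional, so follow up with rising NaCl concentrations.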